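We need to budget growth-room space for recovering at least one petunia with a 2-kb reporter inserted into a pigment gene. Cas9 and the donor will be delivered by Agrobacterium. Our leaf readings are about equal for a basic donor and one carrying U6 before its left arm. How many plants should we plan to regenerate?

If each plant independently carries a knock-in with probability p, all n fail with probability (1−p)^n. A 95% chance of success therefore requires n = ln(0.05)/ln(1−p), roughly 3/p. But p depends on the donor, and may be near zero for a basic one. Your readings reflect only one U6 placement. Outside the right arm, reading backward, U6 may raise p severalfold and shrink n accordingly. Before budgeting or changing promoters, compare both placements against the basic donor in three independent infiltrations, because the better end is not firmly established. Then estimate the winner's p by pilot regeneration, as leaf signals are only relative.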